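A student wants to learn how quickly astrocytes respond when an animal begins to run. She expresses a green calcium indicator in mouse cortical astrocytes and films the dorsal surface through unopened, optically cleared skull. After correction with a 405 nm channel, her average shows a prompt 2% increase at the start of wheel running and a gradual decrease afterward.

Question 1: Does the increase demonstrate astrocytic calcium entry or release?

Answer: It does not. Changing absorption by blood can create both phases without an indicator, and 405 nm correction may leave them.

Question 2: What should she do?

Answer: She should image astrocytic GFP mice with matching surgery, optics, running speed, and processing. She can subtract their onset-aligned average and accept only responses clearly exceeding it.

Question 3: Would substituting glass for skull settle the matter?

Answer: Limited evidence suggests it removes most of the fast artifact but leaves the slow one, so she still needs GFP controls.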